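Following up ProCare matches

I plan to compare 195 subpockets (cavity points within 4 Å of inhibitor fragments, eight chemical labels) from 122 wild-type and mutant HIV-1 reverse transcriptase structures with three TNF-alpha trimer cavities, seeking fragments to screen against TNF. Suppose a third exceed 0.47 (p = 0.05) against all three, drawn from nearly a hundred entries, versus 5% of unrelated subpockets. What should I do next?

I first wonder whether the mutants could have created the resemblance. Resistance substitutions such as K103N or Y181C change some cavity points, but generally preserve the largely hydrophobic non-nucleoside pocket. To explain the result, they would have to supply nearly all the matches while wild-type structures failed. Matches spread so widely across the collection make that unlikely, and sorting the existing scores by genotype would confirm it. Even a mutant-derived fragment would remain a legitimate candidate for TNF. I would reconcile the counts, though: a third of 195 is about 65 subpockets, so nearly a hundred entries may include those matching only one or two cavities.

Next I ask whether these sites suit the method. ProCare was developed on ligand-binding cavities and relies on enclosed shapes with well-defined chemical features. A flat protein interface would be a poor fit, but the inhibitor-bound TNF trimer encloses a buried cavity, as does reverse transcriptase. Generic hydrophobicity could raise scores above the mixed background, so I would check that polar and aromatic points align too. Repeated structures also represent essentially one pocket relationship, so the roughly sevenfold enrichment shows robustness across conformations rather than dozens of independent discoveries. Neither point undermines using the matches to choose compounds.

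I would therefore go ahead with a small binding screen. I would merge duplicate fragments, transfer them into TNF using the alignments, and keep those that fit without clashes or stranded polar groups. I would test these alongside available parent inhibitors, such as efavirenz, delavirdine or nevirapine where represented, since isolated fragments may bind too weakly to detect. Surface plasmon resonance or microscale thermophoresis on trimeric TNF would suit, with a known cavity ligand, detergent to limit aggregation, and enough incubation for entry into the buried site. Confirmed binders would then go into competition and TNF signaling assays.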